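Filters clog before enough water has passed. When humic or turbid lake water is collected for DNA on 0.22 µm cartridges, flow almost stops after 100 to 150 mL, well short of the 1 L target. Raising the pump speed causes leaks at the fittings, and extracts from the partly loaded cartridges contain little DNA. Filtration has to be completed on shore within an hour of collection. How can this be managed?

Use more membrane area and, if your targets allow, larger pores. For algae and other protists, try 0.8 to 1.2 µm PES. For bacteria, keep 0.22 µm, add a 3 to 5 µm prefilter and run two or three cartridges in parallel. Extract the prefilter too, since it holds larger and attached cells.

Pump at about 25 to 50 mL/min per cartridge through Luer locks and clamped tubing. Stop when flow becomes a drip and record the volume, as 250 to 500 mL is often plenty. Expel the water, then freeze or add preservative.

Low yield may also reflect poor extraction. Open the cartridge, bead-beat the membrane and use a soil kit that removes humics. Trial this before going out, comparing neat and tenfold diluted extracts by PCR. Better amplification after dilution indicates inhibition.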